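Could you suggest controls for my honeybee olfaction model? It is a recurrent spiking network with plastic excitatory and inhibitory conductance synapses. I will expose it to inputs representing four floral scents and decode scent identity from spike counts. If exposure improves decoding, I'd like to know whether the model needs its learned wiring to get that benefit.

Build a never-trained comparison with the trained model's final inhibitory-to-excitatory strength ratio, g. Each strength is mean weighted peak conductance × decay time × |resting − reversal potential|. Redraw weights from the starting distribution, multiply inhibitory ones by final g/initial g, and disable plasticity. Compare initial, trained and matched networks using identical scents, fresh readouts, held-out trials and several seeds.

In simple three-stimulus simulations where plasticity strengthens inhibition, this recovers nearly the whole gain, even though freezing and shuffling destroys decoding. Your model may differ, so run it, and report whatever it recovers as not requiring learned wiring.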